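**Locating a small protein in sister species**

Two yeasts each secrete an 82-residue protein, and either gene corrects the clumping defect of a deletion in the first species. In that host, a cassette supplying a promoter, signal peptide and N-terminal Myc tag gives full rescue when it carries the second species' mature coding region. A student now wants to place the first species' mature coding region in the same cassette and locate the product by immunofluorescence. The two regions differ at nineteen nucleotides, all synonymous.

Reuse the cassette and proceed with ordinary immunofluorescence. Borrowing a tag design is risky when small orthologs differ in amino acid sequence, since changes in terminal packing, charge or processing can let one accept a tag that inactivates the other. Here every difference is synonymous. The cassette supplies the rest of the polypeptide and the host is unchanged, so the student will make exactly the fusion protein already known to rescue. There is no reason to build a panel of tags or arrange a surrogate.

The work proceeds as follows.

1. Clone the mature coding region into the cassette, and sequence the insert and both junctions to confirm the reading frame.
2. Transform the deletion strain and retain a few independent isolates.
3. Check expression and size on an anti-Myc blot, with the existing tagged strain alongside. Synonymous changes can affect how much protein is made, so choose isolates with comparable amounts.
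4. Score clumping beside the wild type and deletion as routine strain verification.
5. Grow the cells under the conditions in which the protein acts, then fix and stain them. Begin with intact cells, because digesting the wall can remove extracellular protein. Prepare a permeabilized sample separately to see internal pools.
6. Process an untagged strain and a sample without primary antibody in parallel. Add a wall stain, and acquire all images with the same settings.
7. Repeat with independent cultures, and blot the medium to detect released protein that washing would remove.

Some signal in the endoplasmic reticulum or Golgi is expected from molecules in transit. The report should state the promoter and signal peptide used and note that both species encode the same mature chain. The images can then be read in the usual way, as the location of a functional tagged form of the first species' protein.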